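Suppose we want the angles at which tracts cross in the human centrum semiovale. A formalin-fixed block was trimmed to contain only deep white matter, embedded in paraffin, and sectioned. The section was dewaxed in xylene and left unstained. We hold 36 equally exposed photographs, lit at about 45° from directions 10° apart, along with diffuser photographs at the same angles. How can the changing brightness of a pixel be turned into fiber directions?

A fiber differs in refractive index from its surroundings and scatters mostly perpendicular to its axis. For an in-plane orientation θ, brightness therefore peaks near lamp directions φ₁ = θ − 90° and φ₂ = θ + 90°. Adding these gives θ = (φ₁ + φ₂)/2, modulo 180°. Crossing tracts each contribute their own pair.

The camera records approximately I(φ) = L(φ)S(φ) + noise, where L is the illumination and S is the tissue's scattering. The blurred, normalized diffuser photograph estimates L, so dividing by it recovers the shape of S, provided that the peaks exceed the noise.

That condition fails in gray matter after xylene dewaxing, probably because the wax supplied much of the refractive contrast. A question about cortex would thus call for scanning in paraffin. This block contains only white matter, whose peaks remain measurable without wax, so the existing photographs will serve.

Divide each by its matching diffuser image, locate peaks roughly 180° apart at every pixel, and apply the formula. Where two pairs occur, the difference between their orientations gives the in-plane crossing angle.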